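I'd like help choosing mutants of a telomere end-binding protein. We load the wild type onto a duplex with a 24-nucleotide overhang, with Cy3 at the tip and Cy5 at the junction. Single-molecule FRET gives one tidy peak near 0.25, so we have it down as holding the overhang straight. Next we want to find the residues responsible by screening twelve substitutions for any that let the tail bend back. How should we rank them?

Before ranking mutants, test whether the wild type really stays straight. Its tip could already visit the duplex away from your Cy5 and still read low. Keep Cy3 in place and compare acceptors at the junction and about four and eight base pairs inside, under identical conditions. A move that small can turn faint wobbles into large excursions. For each construct, record bare DNA and the bound baseline, then inspect hundreds of traces at 100 ms or faster. Screen with the placement giving the widest reproducible range, ranking mutants by their change in dynamic fraction from wild type.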